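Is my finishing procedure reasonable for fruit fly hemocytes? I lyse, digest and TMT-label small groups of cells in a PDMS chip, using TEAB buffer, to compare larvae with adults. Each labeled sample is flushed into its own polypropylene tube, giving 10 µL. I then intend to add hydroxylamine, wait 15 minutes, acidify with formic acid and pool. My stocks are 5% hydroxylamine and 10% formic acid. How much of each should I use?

Quench each sample with your hydroxylamine before pooling, so that leftover tag cannot label peptides from another sample. Adding 0.5 µL of the 5% stock to 10 µL gives about 0.24%, which is a normal working concentration. Mix, spin down, and leave the tubes for 15 minutes at room temperature.

There is a reason to avoid hydroxylamine when both quenching and acidification take place inside PDMS. There, following it with formic acid can cause bubbling and channel darkening, although the evidence is limited to one platform. An hour with about 50 mM Tris is the remedy in that case. Your samples are already in polypropylene when they meet either reagent, so the chip is never exposed to the combination. Tubes also mix quickly, and you have no need to lengthen the incubation.

Carry on as you intended. Add 10.5 µL of 10% formic acid to each quenched sample if you want 5% final, then combine the samples and desalt on C18. As a routine labeling check, search with TMT as a variable modification and count fully labeled matches separately from partly labeled ones.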